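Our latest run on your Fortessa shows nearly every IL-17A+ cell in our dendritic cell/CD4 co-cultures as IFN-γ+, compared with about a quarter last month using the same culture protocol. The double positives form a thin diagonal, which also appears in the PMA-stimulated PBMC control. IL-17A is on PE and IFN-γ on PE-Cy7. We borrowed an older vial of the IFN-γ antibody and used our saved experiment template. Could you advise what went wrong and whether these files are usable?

The likeliest cause is degradation of the older PE-Cy7 conjugate, combined with saved compensation that no longer fits. Degraded PE-Cy7 emits in the PE channel, so IFN-γ+ cells appear IL-17A+. A thin diagonal that also appears in your PBMC control strongly suggests this artefact.

1. Run beads or stimulated cells stained only with the borrowed vial, using the same settings. A PE signal under the saved matrix confirms the mismatch.
2. Compare with a fresh vial. If only the old one gives the diagonal, it has degraded or has different lot-specific spillover. If both do, suspect the template's compensation or changed voltages.
3. Recompensate your files with new single stains, including that exact borrowed vial, fixed and permeabilised like your samples. Do this soon, at the original voltages.

The files may be usable if the diagonal disappears and the PBMC control regains a distinct IL-17A single-positive population. If spreading still obscures that population, repeat the experiment before reporting IL-17A or double-positive frequencies. Total IFN-γ and unaffected markers are probably still informative.

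For the next run, please use fresh antibody protected from light, acquire new compensation controls and include a PE fluorescence-minus-one control. Moving IFN-γ to APC or BV421, if free, avoids the tandem problem.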